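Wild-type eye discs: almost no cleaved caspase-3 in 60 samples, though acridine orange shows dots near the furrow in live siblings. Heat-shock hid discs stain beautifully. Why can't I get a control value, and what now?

Your antibody may be missing normal death. Cleaved caspase-3 can stain induced death well yet leave wild-type eye discs nearly blank, so your hid discs don't establish baseline sensitivity, and more samples won't help.

Stain about ten siblings for cleaved Dcp-1 (Cell Signaling, 1:200) alongside hid controls, separately from caspase-3 since both are rabbit. Add phalloidin and look just anterior to the furrow, where Dcp-1 can reveal a band of dying progenitors. Not every lab sees it, so check your own controls. Set the exposure for the wild type and take stacks through the whole disc at about 1 µm steps, since corpses tend to sink basally.

Your acridine orange dots may be those cells, but the dye also accumulates in engulfed corpses and acidic vesicles, so the counts needn't agree. TUNEL gives an independent check.

If there is a band, your control value is the Dcp-1-positive fraction of the eye field anterior to the furrow, on maximum projections at a fixed threshold. Knocking down reaper, hid and grim together should nearly abolish it.

If both stains are nearly blank, report that little was detected, which doesn't prove death is absent. Count positive cells per disc, blind and with zeros included, and report the distribution. Compare genotypes by the difference in counts, using a negative binomial model, as fold change over nearly zero is unstable.

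For strongly increased death, caspase-3 is still fine. To detect a decrease without a measurable baseline, switch to pupal retinas at about 28 hours after puparium formation, or a sensitized background such as GMR-hid.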